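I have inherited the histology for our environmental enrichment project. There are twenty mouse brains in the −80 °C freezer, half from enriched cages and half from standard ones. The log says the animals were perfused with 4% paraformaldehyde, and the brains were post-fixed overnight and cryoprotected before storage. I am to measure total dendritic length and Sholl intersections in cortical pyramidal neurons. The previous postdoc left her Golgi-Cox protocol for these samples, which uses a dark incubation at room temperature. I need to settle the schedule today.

The freezer makes me pause over the incubation temperature. Brain that was frozen unfixed breaks itself down once it thaws, and a warm staining jar lets that happen, probably faster than the stain can penetrate. With human slabs of that kind, I would impregnate in ice water for about a month to save neurons and spines.

But these mice were perfused with paraformaldehyde, and the brains had a further night in fixative. The enzymes responsible were largely inactivated before anything was frozen, so thawing will not set off that decay. Cold has no established advantage in fixed tissue. It also fills dendrites more slowly and can leave their far ends unstained, which would be a real cost when I am measuring total length.

I will therefore follow her protocol at room temperature for the usual time. Each batch will contain brains from both housing groups, and I will code the slides before tracing. As with any run, I will look at a spare section first to confirm that the branches are well filled.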